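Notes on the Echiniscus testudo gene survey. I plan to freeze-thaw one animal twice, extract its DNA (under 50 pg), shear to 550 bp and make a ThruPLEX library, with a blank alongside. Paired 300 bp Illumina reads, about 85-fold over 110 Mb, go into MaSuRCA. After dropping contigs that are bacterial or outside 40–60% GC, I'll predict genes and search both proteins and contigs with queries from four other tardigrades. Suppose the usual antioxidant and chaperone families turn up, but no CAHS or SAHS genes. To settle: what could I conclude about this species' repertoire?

Your tiny input is the first thing I would weigh, because a patchy assembly can mimic gene loss. However, 50 pg is roughly 450 haploid copies of a 110 Mb genome, so even a fraction of it should sample nearly every locus. At 85-fold coverage I would expect fragmentation more than wholesale dropout. CAHS and SAHS genes are short and usually occur in multiple copies, and your contig search can find pieces that gene prediction misses. Losing every member of both families while recovering the usual antioxidants and chaperones is unlikely.

The GC filter could discard real tardigrade contigs, but it too would have to remove every copy selectively. Searching the discarded contigs and raw reads would settle that cheaply.

Sequence divergence sets the more meaningful limit. Echiniscus is a heterotardigrade, whereas these families are known from the distantly related eutardigrades, and CAHS proteins are largely disordered. A very remote relative could escape a similarity search, although profile searches would narrow that gap.

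You could reasonably conclude that E. testudo has the conserved antioxidant and chaperone machinery but lacks recognisable CAHS and SAHS genes, and that this most likely reflects its biology. Report it with a conserved-gene completeness score. Since the species survives drying, the result suggests that these families are not universal requirements for tardigrade anhydrobiosis. It would not distinguish loss in this lineage from an origin within eutardigrades, or exclude unrelated proteins doing the same job, which you could seek in the heat-soluble proteome.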